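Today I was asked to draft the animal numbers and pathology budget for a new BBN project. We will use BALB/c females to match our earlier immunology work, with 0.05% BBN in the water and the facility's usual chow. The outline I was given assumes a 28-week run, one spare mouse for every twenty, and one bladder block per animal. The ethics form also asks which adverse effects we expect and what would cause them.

I cannot count on females declining slowly in this strain. On the form, I will name invasive carcinoma of the renal pelvis or ureter as the likeliest cause of weight loss and death, pending necropsy. Bladder blocks alone would miss most cancers, so I will budget for both kidneys, both full ureters and the bladder from every mouse, including early deaths. I will propose stopping around week 17 and allow for losing roughly a third. Diet can alter the site, so I will specify one chow. The evidence is limited, which justifies a pilot first.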